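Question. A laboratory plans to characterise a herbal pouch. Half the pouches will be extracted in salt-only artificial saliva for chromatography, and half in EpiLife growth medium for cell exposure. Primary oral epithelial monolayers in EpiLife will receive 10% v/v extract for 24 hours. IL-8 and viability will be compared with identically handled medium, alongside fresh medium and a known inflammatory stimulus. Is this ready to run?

Model answer. The effect is measured against a vehicle, so we should ask whether that vehicle is a stimulus. If so, it can cancel a real response, much as a "neutral" RNA insert that suppresses splicing makes true suppressors appear inactive.

Artificial saliva can be such a vehicle. Even the salt-only kind, at 5–20%, can raise IL-8 up to about 15-fold in oral monolayers of normal viability, so its percentage and the model must be chosen from measured blanks.

However, it has to reach the cells, and here it goes only to the chromatograph. The cells' vehicle is the medium in which they already grow. The plan is ready, with no saliva titration. Divide IL-8 in extract wells by that in matched medium wells, and report the absolute concentrations too.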